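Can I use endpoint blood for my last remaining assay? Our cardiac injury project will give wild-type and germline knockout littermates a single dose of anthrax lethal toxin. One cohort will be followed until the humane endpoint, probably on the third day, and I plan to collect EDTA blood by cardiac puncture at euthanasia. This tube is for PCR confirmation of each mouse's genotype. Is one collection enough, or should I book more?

Most people would take one tube at euthanasia and run their usual PCR, and that is the right approach here.

Waiting for illness causes trouble when the blood is meant to reveal heart injury. In certain mice given this toxin, troponin I and related markers are elevated during the outwardly healthy period and can be back at baseline in sick animals with damaged hearts. Routine histology is not a dependable backup. For that purpose, you would bleed at around 24 and 48 h, ideally also at 6–8 h, and pilot the timing yourself, since labs get different answers about whether troponin drops after 36 h.

Your tube, however, is for genotyping. An inherited allele is the same at every hour of the experiment. Cardiac puncture is fine too, because any heart cells picked up by the needle carry that same allele.

You can follow the standard procedure:

1. When a mouse reaches its approved endpoint, collect the blood under terminal anesthesia. Check the tube label against the animal's identifier.

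2. Invert the EDTA tube gently to prevent clotting. Refrigerate it for prompt extraction, or freeze it for later.

3. Extract genomic DNA with a kit intended for whole blood, which removes PCR inhibitors such as heme.

4. Run your validated assay for both alleles, alongside known wild-type, heterozygous and knockout DNA and a no-template control.

5. Call the genotypes without looking at the expected assignments, then compare them with the colony records. Repeat any failed or conflicting reaction from a fresh extraction, and keep an ear clip from the carcass as spare material.

Extra bleeds would mean more handling and would tell you nothing more about genotype. Book the single endpoint collection.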